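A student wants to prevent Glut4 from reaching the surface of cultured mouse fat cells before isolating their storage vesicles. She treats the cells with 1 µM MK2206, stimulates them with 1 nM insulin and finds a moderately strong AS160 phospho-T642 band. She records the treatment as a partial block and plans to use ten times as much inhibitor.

Insulin-stimulated translocation can be completely lost while much T642 phosphorylation survives.

**1. Does her band demonstrate a partial block of translocation?**

No. Even a scaled-down estimate from its intensity could predict movement where none remains. Her tenfold increase may simply be an overdose.

**2. How should she choose the concentration?**

She should starve HA-Glut4-GFP cells for two hours, give vehicle or half-log doses spanning 0.01–10 µM for an hour, then incubate for 30 minutes with or without 1 nM insulin. After staining without permeabilization, she measures background-corrected HA/GFP in about 50 cells per condition across at least three experiments. She picks the lowest dose at which (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone) meets a preset limit, such as 0.05.

**3. What must she verify?**

Near-endogenous Akt2-W80A, known to resist up to 1 µM, should restore normal insulin responses at that dose without altering drug-free responses. Because laboratories' findings disagree, she should also check whether her own blots and staining diverge.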